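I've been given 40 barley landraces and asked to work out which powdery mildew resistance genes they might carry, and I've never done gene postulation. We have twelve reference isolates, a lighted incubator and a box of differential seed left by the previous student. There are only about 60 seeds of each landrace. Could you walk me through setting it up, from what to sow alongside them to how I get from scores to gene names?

You'll match each landrace's reactions to those of differentials with known genes. Check the inherited seed's germination and reactions first.

- Sow five to ten numbered plants per landrace, the differentials and a susceptible check such as Manchuria, somewhere mildew-free.
- At about two weeks, cut twelve 1.5 cm segments from each plant's first two leaves. Track plants individually, because landraces are mixtures.
- Lay them on water agar with 40 mg/L benzimidazole, inoculate one isolate per plate, and incubate lit at 18 °C.
- After seven to nine days, score 0 to 4, calling 3 and 4 susceptible.

Susceptibility excludes every gene that isolate is avirulent on. Choose the fewest remaining genes explaining the resistances, label unmatched patterns unknown, and confirm with spare seed. Resistance to everything, with occasional colonies, suggests mlo.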